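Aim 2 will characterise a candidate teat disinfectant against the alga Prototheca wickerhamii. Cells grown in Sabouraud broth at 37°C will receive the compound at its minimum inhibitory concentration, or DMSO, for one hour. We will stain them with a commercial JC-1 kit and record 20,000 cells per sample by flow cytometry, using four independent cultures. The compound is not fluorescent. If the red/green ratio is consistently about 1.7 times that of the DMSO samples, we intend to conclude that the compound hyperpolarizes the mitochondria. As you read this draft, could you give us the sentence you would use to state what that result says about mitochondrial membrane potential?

It helps to start with how JC-1 works. The dye is positively charged and collects in mitochondria because their interior is negative. It glows green when dilute and forms red aggregates when concentrated. The ratio therefore reports local dye concentration, and it tracks potential only if the dye reaches the mitochondria equally well in the samples being compared. In the mammalian cells for which these kits are designed, there is only a plasma membrane to cross, so that is often reasonable.

Several parts of your design are sound. Four independent cultures and 20,000 cells per sample should establish a consistent shift of this size. The DMSO control accounts for the solvent, and the compound contributes no fluorescence. Although Prototheca is an alga, it has no chlorophyll to contaminate the red channel. One hour also leaves little time for growth to change the population.

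Equal access is the difficulty. Prototheca has a tough, resistant wall that may keep much of the dye out, and a disinfectant at an inhibitory concentration could well disturb that wall, the plasma membrane or the pumps that export dye. More JC-1 would then enter and aggregate, raising the ratio with no increase in mitochondrial potential. Taking a ratio does not cancel this, because red rises disproportionately with concentration. Replication would simply repeat the effect. Even losing the red signal with an uncoupler would not settle it, since extra dye admitted to normally polarized mitochondria would be released too.

I would write: “The compound increased the JC-1 red/green ratio about 1.7-fold relative to DMSO; this does not establish mitochondrial hyperpolarization, because increased dye entry or retention could produce the same change.” I am confident about that limit on the interpretation, although altered dye loading is itself only a risk, and the true potential remains unknown.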